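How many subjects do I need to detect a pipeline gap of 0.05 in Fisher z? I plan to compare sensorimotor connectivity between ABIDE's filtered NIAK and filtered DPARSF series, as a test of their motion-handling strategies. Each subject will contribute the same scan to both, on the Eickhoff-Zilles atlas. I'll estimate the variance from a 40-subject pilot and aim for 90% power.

Best answer: Scanner differences often dominate ABIDE planning, but pairing each scan with itself keeps them from being confounded with pipeline.

Pairing can't guarantee that two identically tagged products received the same treatment. If one didn't, the comparison contains a systematic offset, and adding subjects only estimates the wrong quantity more precisely.

Here DPARSF is band-passed, as are CCS and C-PAC, but NIAK's "filtered" series equal its unfiltered ones, for reasons not established. Filtering can move sensorimotor z by roughly your whole target effect, so a significant gap needn't say anything about motion.

Use the pilot to settle this before choosing a number. Get both variants from both pipelines, compute each subject's maximum absolute difference, and inspect spectra for attenuation above 0.1 Hz at each site's repetition time. Apply one filter to both unfiltered sets, and see how much of the original gap is left. Base your paired power calculation on the standard deviation of these matched differences. To attribute the remaining gap to motion handling, you'll still need to vary that step alone.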